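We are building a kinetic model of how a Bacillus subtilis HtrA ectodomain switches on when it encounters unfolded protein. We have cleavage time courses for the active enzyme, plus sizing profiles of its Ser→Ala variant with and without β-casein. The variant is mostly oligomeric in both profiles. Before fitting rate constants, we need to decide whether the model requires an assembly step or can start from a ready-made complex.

A sizing profile reports the assembly of the exact protein injected, and Ser→Ala can change that assembly. Let f be the fraction of chains in oligomers without substrate, estimated as oligomer peak area over total protein peak area. Then

f(mutant) = f(wild type) + p + m,

where p is the shift from retained peptides and m is the remaining shift from the substitution. The model needs f(wild type). Refolding can at best eliminate p, leaving two unknowns. Together the shifts can turn a monomer into mostly hexamer, which would wrongly remove assembly from your model. This is established for only one HtrA, so measure the difference for yours.

Size the active enzyme without substrate, after confirming that it is full length. Run the matching mutant alongside at equal loads in assay buffer, approaching the assay concentration. If the wild type is already assembled, start from that complex. If it is monomeric, start from monomers, without presuming trimers, and test whether substrate drives assembly before fitting that step.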